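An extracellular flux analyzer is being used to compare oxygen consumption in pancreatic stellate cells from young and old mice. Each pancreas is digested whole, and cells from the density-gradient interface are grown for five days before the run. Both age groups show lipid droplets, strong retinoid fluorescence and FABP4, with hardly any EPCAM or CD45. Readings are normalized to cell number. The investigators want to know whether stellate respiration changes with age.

Each reading arises as the sum of oxygen use by every cell in the well. Those cells came from an entire pancreas, including its outer mesothelium, which can settle at the same interface as stellate cells.

Let m be the mesothelial fraction, and let S and M be the rates per stellate and mesothelial cell. Ignoring other cells, the normalized rate is:

R = (1 − m)S + mM.

Even if age changes neither S nor M, the groups will differ by:

ΔR = Δm(M − S).

Dividing by cell number thus does nothing to correct composition. To read R as S, one must show that m is small. The existing checks cannot do so, because FABP4 is shared, EPCAM and CD45 miss mesothelium, and much of it apparently scores as retinoid-positive. With all of them satisfied, m can still be near one-third. Support for that value is limited, so it must be determined for each preparation with markers that differ between the populations.

1. On day five, co-stain spare wells for GPM6A and SCA1. Estimate m as GPM6A-positive cells divided by all nucleated cells, and obtain the fibroblast fraction likewise from SCA1.
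2. Corroborate the counts by qPCR. Msln and Upk1b track mesothelium, whereas Dpt and Ly6a track fibroblasts.
3. If m is appreciable, reduce it by collecting retinoid-positive, F4/80-negative, SCA1-positive cells from both ages. Gate out CD31 and CD45 to remove other SCA1 carriers. LY6C and DPP4 are unsuitable substitutes because each marks only part of the fibroblast population.
4. Redo the first two steps on the cells to be assayed. Expect much less Msln and Upk1b with continued Dpt expression. In the absence of a validated threshold, begin with m below 0.05 and a fibroblast fraction of at least 0.90.
5. Measure Acta2 with and without sorting, since activation by the sorter could alter S itself.

With m small at both ages, R approximates the stellate rate, and the comparison addresses the intended question.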